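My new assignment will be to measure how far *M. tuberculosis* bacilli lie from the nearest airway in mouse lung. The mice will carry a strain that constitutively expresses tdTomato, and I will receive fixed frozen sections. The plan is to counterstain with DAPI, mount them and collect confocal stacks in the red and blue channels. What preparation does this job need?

Fixed lung and mycobacteria make me wonder about undercounting. That arises in HCR-FISH on paraffin sections, where heat retrieval by itself leaves some bacilli dark, and a series of enzyme, detergent and acid treatments brings them out. Even there, labs report different outcomes, so I would check my own sections with an mRNA known to be expressed.

But where does my signal come from? These bacteria make tdTomato themselves, so it is already inside them at fixation. No probe has to find their RNA. Whether the treatment helps by opening the envelope or by freeing crosslinked RNA, it has nothing to offer this measurement. Proteases, acid and heating could also damage the very protein I need to see.

What I do need is an uninfected section for judging autofluorescence, and consistent acquisition settings. I will wash, stain with DAPI, mount and image as planned, then measure from each red bacillus to the closest airway wall.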